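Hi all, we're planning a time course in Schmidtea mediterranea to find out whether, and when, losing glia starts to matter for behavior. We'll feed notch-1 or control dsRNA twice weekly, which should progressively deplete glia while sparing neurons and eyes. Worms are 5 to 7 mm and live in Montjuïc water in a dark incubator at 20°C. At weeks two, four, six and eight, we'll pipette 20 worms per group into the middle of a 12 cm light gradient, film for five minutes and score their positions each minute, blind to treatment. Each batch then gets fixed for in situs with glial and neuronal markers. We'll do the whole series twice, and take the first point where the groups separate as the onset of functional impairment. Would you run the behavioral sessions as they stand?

We might first worry that pipetting disturbs the worms, but both groups get the same handling and scoring is blind. Each batch is fixed afterward, so learning cannot carry over between weeks. Notch could affect more than glia, which limits our causal claim, but the neuronal in situs address the most obvious alternative. Slow crawling could resemble poor light sensing, though either counts as impairment and we will have the films.

Now let's consider what we ask of the nervous system. A worm spends weeks in darkness, apart from feeding and cleaning, and then meets five minutes of light, from which it promptly crawls away. Its eyes and neurons should be intact and well rested. Much of what glia generally do, including clearing transmitter, buffering ions and supporting metabolism, matters most during sustained activity. A depleted worm might therefore manage one short escape perfectly well, and once both groups reach the dark end, our position scores can no longer separate them.

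We don't know that planarian glia behave this way, but the risk bears directly on our question. We could record a late onset, or none, because we barely taxed the circuit, and repeating the series would reproduce that answer. Since we fix each batch, we cannot go back and ask more of those animals. Housing them in light would change the whole experiment, whereas a challenge on the test day preserves our original measurement and needs no extra worms.

So we should extend the sessions. At each time point, we run the gradient as planned, hold both groups under uniform light at 20°C for a fixed period, say an hour, and run it again before fixation. We should first confirm on spare control worms that this exposure leaves their light avoidance intact. We then report onset separately for rested and challenged animals. I'm fairly confident the addition is worth its cost, though unsure whether it will reveal an earlier defect.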